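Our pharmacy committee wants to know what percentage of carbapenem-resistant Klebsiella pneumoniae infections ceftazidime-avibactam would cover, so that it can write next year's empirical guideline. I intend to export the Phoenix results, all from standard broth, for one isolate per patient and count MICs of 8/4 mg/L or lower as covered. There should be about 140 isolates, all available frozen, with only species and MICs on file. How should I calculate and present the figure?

Each MIC in your export comes from growth in broth containing about 0.02 mM zinc. That is too little for some Enterobacterales making metallo-β-lactamases (MBLs) to test resistant on Phoenix, although avibactam does not inhibit these enzymes. A simple count can therefore overstate coverage.

Depending on the collection, anywhere from none to about a quarter of MBL gene carriers read susceptible. The top rates, in NDM-positive K. pneumoniae, remain unexplained. No fixed correction will serve, so test your own isolates.

1. Revive the susceptible isolates and run PCR for NDM, VIM and IMP. The resistant ones already count as not covered.
2. Accept PCR-negative results, stating which genes the assay detects. Flag each positive isolate's MIC as unreliable, and alert the team of any patient still being treated.
3. Check the positives for activity. Incubate 10 µg meropenem disks for four hours in tryptic soy broth suspensions with and without 5 mM EDTA, then for 18 hours on a lawn of E. coli ATCC 25922. A small or missing zone without EDTA shows a carbapenemase. If EDTA widens that zone by at least 5 mm, record a working MBL.
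4. Where no MBL activity appears, retain the flag. Consider a coexisting serine carbapenemase that masks it, and sequence for a defect such as truncated NDM. Confirm apparent defects, because sequencing can create false ones.
5. Calculate coverage as 100 × (susceptible isolates − flagged isolates) ÷ all isolates, with a binomial confidence interval.
6. Show the raw susceptible percentage beside it. Divide the flagged isolates into working enzymes, confirmed broken genes and unresolved cases.

Repeating the MICs by broth microdilution would still miss some VIM producers, and zinc-supplemented MICs are unvalidated for routine reporting. Give the committee the figure from step 5 as the basis for its guideline.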